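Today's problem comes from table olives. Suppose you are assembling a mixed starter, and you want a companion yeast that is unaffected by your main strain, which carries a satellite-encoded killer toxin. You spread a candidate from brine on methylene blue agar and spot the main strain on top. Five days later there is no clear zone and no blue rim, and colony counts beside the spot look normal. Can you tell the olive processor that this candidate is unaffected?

Not yet. You have asked three times whether the cells died or stopped growing. A yeast can survive perfectly well and still respond by elongating, which may show up late as a white, raised halo. You could easily take it for thick lawn. So you need more time, a microscope and a producer without its toxin.

Make that control first. Grow the main strain on rich medium with about 5 µM cycloheximide, then confirm that it has lost both the satellite double-stranded RNA and the ability to kill a sensitive lawn. This would not work for a chromosomal toxin gene.

Spot the original and cured strains side by side. Score clearing and staining around day five, and then keep the plates! Note white or raised rings separately at every reading. Let a known halo-forming pair set your endpoint. If you have none, try every two days for two weeks, though that schedule is untested.

Now look at the cells. Take lawn from the ring, or beside the spot if there is no ring, into buffered saline. Do likewise beside the cured spot and far from both. Fix your definition of elongated, load a counting chamber, and divide elongated cells by normal cells.

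Measure survival too, because halos can accompany killing. Adjust each suspension to 1,000 cells/mL, plate 100 µL, and count after three days. Divide the halo count by the distant count. Compare about ten independent replicates, using Welch's t-test if variances differ.

Report inhibition, death and shape separately. Nitrogen starvation, carbon source and temperature also cause elongation, so blame the toxin only if the cured spot lacks the halo. Say "no response detected" only when all three are absent after long incubation with working controls. The evidence for such halos comes from very few strains, so your own plates must settle it for this candidate.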